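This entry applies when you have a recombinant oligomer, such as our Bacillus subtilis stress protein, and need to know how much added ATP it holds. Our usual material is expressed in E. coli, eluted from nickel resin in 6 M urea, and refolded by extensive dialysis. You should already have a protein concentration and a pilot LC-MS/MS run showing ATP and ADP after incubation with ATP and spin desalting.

1. Extract some protein before it meets ATP. Host ATP and ADP can outlast urea and dialysis, and an ATP-only blank cannot detect them. Few data exist on how often this happens, so test every batch.
2. Incubate replicates of protein plus ATP, protein only, ATP only, and buffer only. The protein-only tube supplies the background that would otherwise count as new binding.
3. Desalt identically and measure recovered protein, because losses differ between tubes.
4. Extract with 80% methanol containing labeled standards. Calibrate in verified nucleotide-free matrix, since protein extract would bury the background in the intercept.
5. Inject solvent before ATP-free samples and resolve ATP from ADP, to exclude carryover and source fragments.
6. Working in moles, calculate total = (protein plus ATP − ATP only)/monomer and baseline = (protein only − buffer only)/monomer, using each tube's recovery.
7. Record both values and total minus baseline. Only a difference exceeding replicate uncertainty supports additional binding. Omit the correction if the measured baseline is negligible.
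8. Describe occupancies as lower bounds, because nucleotide can dissociate during desalting.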